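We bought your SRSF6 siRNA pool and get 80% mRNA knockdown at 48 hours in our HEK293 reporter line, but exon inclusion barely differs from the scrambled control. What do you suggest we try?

My best bet is that too much SRSF6 protein remains at 48 hours. SRSF6 regulates itself through a poison exon, so an 80% drop in total mRNA can mean a much smaller drop in protein. Run a western at 48, 72 and 96 hours, with a dilution series of control lysate, and measure inclusion at the same times. If protein persists, transfect again at 48 hours with 10 to 25 nM siRNA and harvest at 96.

The next possibility is that reporter RNA made before the knockdown is masking the change. If your reporter is inducible, induce it only once the protein is down and harvest 12 to 24 hours later. If it is constitutive, the later harvest should help. Check the readout too: keep the PCR in its exponential range, usually around 22 to 28 cycles, and look at baseline inclusion, since a value near 0 or 100% may leave no room to move in the expected direction.

The exon may also depend only weakly on SRSF6 in HEK293, or other SR proteins may compensate. The quickest way to distinguish this from inadequate depletion is to test two or three published endogenous SRSF6-dependent exons in the cDNA you already have. If none shifts, work on the knockdown. If they shift and your reporter stays flat even at 96 hours, try depleting the close relatives SRSF4 and SRSF5, each alone and with SRSF6, keeping total siRNA constant. Also test your exon in its endogenous gene, if expressed, because a response there would suggest the reporter lacks necessary flanking sequence.

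As a fallback, titrate in an SRSF6 expression plasmid against empty vector and mutate the suspected binding sites in the reporter. If neither changes inclusion, and good protein depletion does nothing across three independent transfections, SRSF6 probably isn't a major regulator of this exon in your cells.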